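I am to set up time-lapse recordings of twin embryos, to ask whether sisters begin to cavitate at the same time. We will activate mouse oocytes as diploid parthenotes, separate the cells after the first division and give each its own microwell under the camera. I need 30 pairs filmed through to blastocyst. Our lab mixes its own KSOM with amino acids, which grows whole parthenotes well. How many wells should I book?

Most people would book from the whole-parthenote rate. But separated parthenote blastomeres reach blastocyst erratically in home-made KSOM(aa), even when whole parthenotes and fertilized halves thrive. Nobody knows why. This is established for strontium/latrunculin-activated B6C3F1 oocytes in atmospheric oxygen, so I must check my own setup.

I will start with a commercial single-step human IVF medium and compare it with ours under the camera, using one activation batch, sisters in the same medium and intact controls. Unless ours matches it, I switch. I will book from my yield of pairs giving two blastocysts.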